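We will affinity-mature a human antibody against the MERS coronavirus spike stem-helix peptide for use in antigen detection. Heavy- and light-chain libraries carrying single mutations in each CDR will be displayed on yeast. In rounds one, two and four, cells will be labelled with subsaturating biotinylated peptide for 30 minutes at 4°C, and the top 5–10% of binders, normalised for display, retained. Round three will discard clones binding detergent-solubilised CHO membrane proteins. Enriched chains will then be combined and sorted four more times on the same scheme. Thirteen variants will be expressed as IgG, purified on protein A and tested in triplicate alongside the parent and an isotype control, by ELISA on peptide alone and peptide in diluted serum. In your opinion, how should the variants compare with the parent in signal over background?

Let's imagine the variants disappoint while the parent and isotype controls behave. What could we have selected besides tighter binding? One candidate is stickiness, which an isotype control cannot reveal because it has different CDRs. To erase the benefit, background would have to rise as much as specific signal. But we counterselect against CHO membrane proteins in both campaigns and introduce few mutations, so that should affect an occasional clone at most.

We could also enrich binders to the biotin tag or staining reagent. That would require a few substitutions to create a new specificity that outcompetes existing peptide binding, which is unlikely. Normalising for display likewise limits selection for expression alone.

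Finally, bivalent IgG on densely coated peptide can hide affinity gains. This matters if the parent already saturates the assay, so it should compress differences at the top of a titration while leaving gains visible at limiting concentrations.

We should therefore expect most variants to give higher signal over background than the parent, both on peptide alone and in diluted serum. The advantage should be clearest at low antibody or peptide concentrations, with some variation among the thirteen and perhaps somewhat lower ratios in serum.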